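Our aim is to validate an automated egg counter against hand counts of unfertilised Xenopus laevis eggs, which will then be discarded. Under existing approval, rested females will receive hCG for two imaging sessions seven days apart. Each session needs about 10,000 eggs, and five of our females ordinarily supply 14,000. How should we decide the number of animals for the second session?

Reviewer's comment: Collecting again so soon can preserve the amount obtained while reducing the share that functions. Re-induced females lay about as many eggs after a week, but their cleavage proportion probably drops, for reasons unknown, to a planning value of about two-thirds. Anyone needing embryos would inseminate half as many eggs again.

These eggs will never meet sperm, and one that couldn't have cleaved still counts as an egg. The drop may well occur without affecting your supply. Simply divide the eggs required by the usual yield per female, keep your customary margin, and book the same five animals for both sessions.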